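A chemist who sees nearly every expected metabolite in a mass spectrum naturally assumes that the software has kept what matters. Yet on some instruments, a default intensity threshold deletes the weaker companion ions needed to establish each compound's mass. A rule suited to strong signals silently removes real, faint ones.

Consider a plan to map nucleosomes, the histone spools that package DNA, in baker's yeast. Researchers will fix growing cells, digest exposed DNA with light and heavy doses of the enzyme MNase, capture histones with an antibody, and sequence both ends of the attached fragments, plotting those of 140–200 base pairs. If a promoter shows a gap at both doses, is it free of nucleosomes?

This plan also defines a real signal by its typical form, so exceptions will register as absences. Length stands in for intensity, and fragile nucleosomes for the faint ions. Even gentle digestion cuts these particles into shorter pieces, so an occupied promoter can show exactly that gap. Merely readmitting the pieces fails, because intact nucleosomes drown them out.

The researchers should plot the light digest's fragments under about 140 base pairs separately, scaled to that size class's own total. They should then treat the heavy digest, made with at least tenfold more enzyme, likewise. A short-fragment peak that fills the gap at the light dose and fades at the heavy one marks a fragile nucleosome.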